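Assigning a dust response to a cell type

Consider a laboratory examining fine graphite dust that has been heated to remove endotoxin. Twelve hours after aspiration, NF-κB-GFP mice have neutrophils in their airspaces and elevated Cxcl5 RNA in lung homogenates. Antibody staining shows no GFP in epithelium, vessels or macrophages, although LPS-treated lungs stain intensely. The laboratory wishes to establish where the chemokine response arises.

An inflamed lung can yield an entirely blank reporter stain. Limited sensitivity is the probable reason, and an LPS control demonstrates only that intense activation can be seen. Evidence across reporter lines and doses is sparse, so more sensitive detection may be worth trying, but negative sections cannot eliminate any population.

The deciding measurement is target gene expression in isolated cells. At the whole-lung transcriptional peak, macrophages are sorted from lavage, and type II cells are recovered from dispase digests by depleting leukocytes and fibroblasts. Purity is checked, and macrophages are also collected earlier. Dust, vehicle and LPS groups each require at least four independent preparations.

Cxcl1, Cxcl5, Tnf, Il1b, Nfkbia and Nfkbiz are then measured by qPCR. With ΔCt defined as target Ct minus the mean of Actb and Hprt, abundance is 2^(−ΔCt). Dividing by the same population's vehicle abundance gives induction. A population responds if several targets rise reproducibly, whatever its staining.

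If no fraction accounts for the homogenate signal, the source may have been lost during isolation.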